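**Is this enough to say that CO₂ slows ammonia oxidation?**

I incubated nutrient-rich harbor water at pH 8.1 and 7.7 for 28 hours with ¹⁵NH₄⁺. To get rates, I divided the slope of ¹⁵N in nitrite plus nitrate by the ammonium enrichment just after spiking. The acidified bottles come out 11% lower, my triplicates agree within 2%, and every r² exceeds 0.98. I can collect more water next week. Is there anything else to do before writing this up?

**Best answer**

Yes, rule out unequal label dilution. If acidification speeds the release of unlabeled ammonium, unchanged oxidation yields less labeled product. Your triplicates would all share that error, and r² can stay around 0.99 even while enrichment halves.

Next week, run two sets at each pH. Add 1 µM each of ammonium and nitrite, labeling ammonium in one set and nitrite in the other. Sample four times, starting at zero, for nitrite and nitrate concentrations and enrichments. Strip nitrite from nitrate samples with sulfamic acid.

For the labeled-nitrite set, let f be nitrite's average ¹⁵N fraction during Δt:

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻]/(fΔt).

Make sure the label disappearing from nitrite turns up in nitrate. If you can, also track ammonium enrichment in the other set and divide by its time average. Compare rate/[NH₄⁺] too if ammonium is subsaturating or unequal.

Evidence on how often pH changes dilution is thin, so let these checks decide. Without them, report apparent rates and say that inhibition and dilution cannot be separated.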